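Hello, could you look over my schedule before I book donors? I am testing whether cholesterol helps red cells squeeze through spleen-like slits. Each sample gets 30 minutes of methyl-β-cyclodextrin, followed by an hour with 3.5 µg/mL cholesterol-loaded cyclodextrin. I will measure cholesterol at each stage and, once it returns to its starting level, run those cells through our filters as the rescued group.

Add live imaging before calling that group rescued. Your regimen can normalize cholesterol content yet leave rim domains missing and filtration impaired.

1. Take fresh aliquots before treatment, after depletion and after add-back.
2. Incubate with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C), wash, and image confocally after equal spreading times.
3. Record domains per face and the fraction at the rim.
4. Require both, alongside content, to return to that donor's baseline.

Otherwise, report partial repletion. Whether rim domains themselves govern deformability has not been established.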